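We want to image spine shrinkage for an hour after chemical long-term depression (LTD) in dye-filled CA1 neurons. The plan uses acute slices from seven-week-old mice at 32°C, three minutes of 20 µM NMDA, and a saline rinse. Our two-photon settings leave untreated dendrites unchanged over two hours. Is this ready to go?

Best answer: Photodamage is the obvious concern, but your settings already pass a longer test.

The weak point is that a self-amplifying response is left to fade as its trigger diffuses away. Such a response can outlast the nominal pulse, turning a signal into an injury.

Here, NMDA retained in the slice probably keeps acting as depolarization lifts magnesium block. You could score spine changes in a failing neuron as plasticity, or drop that neuron and describe only the tougher ones.

In tissue of this age, your dose plus a simple rinse irreversibly depolarizes some cells. Add a primed line delivering the antagonist APV at 100 µM the moment NMDA ends, and run it for five minutes before resuming saline. This still allows LTD. Use artificial cerebrospinal fluid with 1.3 mM magnesium and 1 mM ascorbate throughout, and image controls given APV alone. In a few pilot cells, record voltage while imaging to confirm that resting potential returns near baseline and stays there.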